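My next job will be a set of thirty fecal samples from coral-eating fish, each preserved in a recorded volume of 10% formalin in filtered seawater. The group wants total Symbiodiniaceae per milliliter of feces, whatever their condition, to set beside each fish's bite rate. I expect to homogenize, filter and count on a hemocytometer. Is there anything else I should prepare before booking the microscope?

If they wanted living cells, I'd add trypan blue, which still distinguishes previously live from dead symbionts after 10% formalin. But they want the total, and a cell contributes one to that either way. Dye would add nothing here.

I'll count the filtrate by shape, looking for round cells of about 6–12 µm with a prominent pyrenoid or accumulation body. I'll average eight chamber counts, convert to cells per milliliter, and multiply by the fixative dilution. Each fish gets one total density, and I'll go ahead with the samples unstained.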